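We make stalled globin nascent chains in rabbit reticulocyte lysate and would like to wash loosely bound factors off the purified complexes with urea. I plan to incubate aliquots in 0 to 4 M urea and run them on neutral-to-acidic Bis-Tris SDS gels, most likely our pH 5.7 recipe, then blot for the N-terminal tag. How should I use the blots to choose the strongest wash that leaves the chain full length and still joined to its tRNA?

Most people would box the peptidyl-tRNA in the untreated lane, copy that box across, and count anything beneath it as damage. That could make you reject a good wash. After incubation at intermediate urea concentrations, intact peptidyl-tRNA can run faster on low-pH Bis-Tris gels, even though every sample is loaded in SDS. The evidence comes from one protein system and the mechanism is unsettled, so test whether your rabbit complexes behave this way.

1. Incubate equal aliquots across your urea range, using the time and temperature intended for the wash. Include a sample without urea.
2. Divide each aliquot only after incubation. Digest one portion with RNase A, and keep the other free of nuclease.
3. Run both sets on the pH 5.7 gel, keeping sample preparation identical and avoiding alkaline buffers, which hydrolyse the bond to tRNA.
4. Examine the digests first. They should form a level row at the free-chain position. If they do, a dip in the undigested set depends on the tRNA and is no evidence of protein cleavage or unfolding. If they do not, investigate incomplete digestion, proteolysis and gel distortion before continuing.
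5. Locate peptidyl-tRNA separately in every undigested lane. Note where it starts to drop, how far it goes, and whether it returns at higher urea.
6. Identify real release by increased signal at the free-chain position in the undigested lanes, using the digests as your marker.
7. Place boxes on the bands where they actually lie, subtract background, and calculate the attached fraction as peptidyl-tRNA/(peptidyl-tRNA + free chain). Use exposures within the linear range, and make sure the two species are resolved.
8. For washes that preserve this fraction, check ribosome integrity independently, for example on a sucrose gradient. A surviving peptidyl-tRNA band does not prove that the ribosome survived. Dissociation is a concern above about 3 M urea, and your ribosomes may have a different limit.

Choose the strongest wash that preserves chain length, tRNA attachment and ribosome integrity. A lower band position alone does not disqualify it.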